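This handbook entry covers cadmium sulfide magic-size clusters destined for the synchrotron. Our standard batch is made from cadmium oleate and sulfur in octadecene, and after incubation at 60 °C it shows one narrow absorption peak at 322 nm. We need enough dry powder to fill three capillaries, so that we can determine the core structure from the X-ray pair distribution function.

Ordinarily you would precipitate this batch, but purification can turn some oleate-capped clusters into quantum dots, making the core look larger and more ordered.

1. Start again with cadmium phenylacetate, because its clusters withstand washing.
2. Vacuum-dry quickly and measure promptly, controlling temperature throughout. Even powder can switch to the 311 nm isomer at 15 °C and back at 50 °C.
3. Record absorption before washing and after washing, drying and scattering, because results vary between labs. Accept only an unshifted peak with no new absorption at longer wavelengths.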